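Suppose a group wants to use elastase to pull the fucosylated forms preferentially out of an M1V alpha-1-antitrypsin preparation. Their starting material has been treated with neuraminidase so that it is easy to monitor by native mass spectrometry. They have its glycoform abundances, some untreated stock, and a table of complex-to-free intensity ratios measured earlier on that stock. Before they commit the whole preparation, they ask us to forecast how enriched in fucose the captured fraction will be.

Base the forecast on ratios measured after the digestion, and expect essentially no enrichment. It is tempting to use the old table, because the fucose is still attached. But core fucose appears to work by positioning the glycan's sialylated tips near the reactive center loop. That mechanism is inferred, while the loss of the advantage on desialylation is measurable, so let us check it.

First, give untreated and digested aliquots the same substoichiometric elastase dose, provided both spectra can be resolved. Confirm complete digestion, because one sialic acid, at 291 Da, resembles two fucoses, at 292.

Second, pair peaks that differ only by one fucose, 146 Da. Keep variants apart. M3 is just 14 Da lighter and has no fucose effect even when sialylated.

Third, calculate R, complex intensity over free intensity, and then F, the monofucosylated R over the non-fucosylated R. Use at least three independent experiments. If F and its uncertainty sit within your tolerance of one, share a reference. If the digest gives more than one, look for residual sialic acid and overlapping adducts.

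Fourth, identify the linkage in another aliquot with neuraminidase and galactosidase. Antennary fucose protects a galactose, leaving that isomer 162 Da heavier. If GlcNAc adducts interfere, N-acetylglucosaminidase widens the gap to about 365 Da. A null binding result on trimmed protein cannot exclude an effect in intact protein.

Fifth, locate the fucose by glycoproteomics. The relevant core fucose is at Asn271, in precursor numbering, while antennary fucose lies mainly at distant Asn107.

Now make the forecast. Within a pair, the fucosylated-to-non-fucosylated ratio in the complex equals F times that ratio in the remaining free inhibitor. With F at one, capture enriches nothing.

Do not carry this answer to other proteins. Desialylated alpha-1-antichymotrypsin keeps its glycan effects with chymotrypsin. And remember that these intensity ratios are not equilibrium constants.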